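An assumption that isn't allowed to bend makes the rest of an analysis bend around it. Take people learning to reach with a rotated cursor. Their movement plans probably get noisier while they adapt quickly. Forbid that in your model, and it reports extra sloppiness in executing the movements instead. The average curve still fits, so nothing warns you.

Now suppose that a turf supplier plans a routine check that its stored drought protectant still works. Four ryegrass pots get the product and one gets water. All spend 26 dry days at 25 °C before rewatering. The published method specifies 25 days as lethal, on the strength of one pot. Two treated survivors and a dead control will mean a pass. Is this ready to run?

Ask what has been made rigid. There it was planning noise, and here it is the death of all untreated grass. Any natural recovery has nowhere to go but into the product's score, so spoiled stock could be approved.

The plan isn't ready. Lethality inferred from one pot is unverified, and a slightly longer drought might spare half. That passing result has a one-sided p-value of 0.6. Expect some controls to live, and randomise about 26 pots per group to separate 90% survival from 50%. Shrink the control group only after many recent controls in this same setup have consistently died.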